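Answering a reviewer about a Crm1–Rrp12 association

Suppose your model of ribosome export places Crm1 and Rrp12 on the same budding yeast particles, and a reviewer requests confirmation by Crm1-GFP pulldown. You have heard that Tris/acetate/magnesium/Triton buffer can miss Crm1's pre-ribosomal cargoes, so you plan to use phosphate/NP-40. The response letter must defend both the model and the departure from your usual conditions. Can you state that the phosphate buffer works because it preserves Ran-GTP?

No. Ran-GTP promotes cargo binding, but its preservation is only a candidate explanation, alongside Ran-independent removal of loosely held Crm1 by something in the Tris buffer. You can say outright that Crm1-GFP recovers 35S, 27S, 20S and 25S RNAs in phosphate/NP-40 without exogenous Ran. You can also say that standard conditions, though adequate for assembly factors, can leave even known Crm1 cargoes undetectable. Support the choice with your own comparison.

1. Prepare phosphate buffer from 15 mM Na2HPO4, 10 mM NaH2PO4 (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF, 0.1 mM sodium orthovanadate, protease inhibitors and 0.2% NP-40 Alternative. Include every ingredient.

2. Extract tagged and untagged cells in 20 mM HEPES (pH 7.5), 10 mM KCl, 2.5 mM MgCl2, 1 mM EGTA, 1 mM DTT and 0.1 mg/ml cycloheximide.

3. Test each extract in both buffers. Add 500 µl of buffer with 600 U/ml RNase inhibitor to 15 A260 units in 250 µl, keeping final detergent at 0.2%.

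4. Rotate with 25 µl of anti-GFP beads at 4°C for two hours. Wash four times in the corresponding buffer.

5. Reserve one fifth for a bait Western, and probe the rest for 20S and 27S. Judge enrichment between samples with similar Crm1 recovery. Conditions that yield bait alone cannot rule out Rrp12.

6. Run Pwp2 as a selectivity control. In phosphate it coprecipitates 35S and 23S, and excludes 20S, 27S and 25S.

7. Blot for Rrp12 under your usual conditions if they recover the cargoes, or in phosphate if it alone enriches them. For the latter, you can lyse directly in phosphate buffer with 0.5% NP-40 and dilute to 0.2% for binding.

If Rrp12 is enriched, report coprecipitation, without claiming that particles stayed intact in EDTA. Justify the buffer to the reviewer by its recovery of known cargoes, and strike "because it preserves Ran-GTP" from the letter.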